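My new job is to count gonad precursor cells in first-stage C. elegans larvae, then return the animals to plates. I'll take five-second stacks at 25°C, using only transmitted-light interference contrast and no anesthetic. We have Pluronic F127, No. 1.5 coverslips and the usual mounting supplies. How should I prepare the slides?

Bleaching is the usual worry with stacks, but I'm not using fluorescence. What about the unspecified space beneath the coverslip? Wherever restraint depends on a tight fit, a little slack can permit a lot of motion. Adults in this gel can move about 24 µm per five seconds with 40 µm spacers, and need squeezing to roughly half their width with 30 µm spacers to reach 1–2 µm. Labs' results vary, so I'd check that for adults.

That sensitivity arises because adults need friction against the glass. Mine are larvae, which the gel holds by itself, so there's no fit to tune. I'll pick about ten into 10 µL of buffer, put cold 30% F127 around the drop and on the coverslip, and flatten it gently within two minutes, without beads. Once it sets, I can image.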